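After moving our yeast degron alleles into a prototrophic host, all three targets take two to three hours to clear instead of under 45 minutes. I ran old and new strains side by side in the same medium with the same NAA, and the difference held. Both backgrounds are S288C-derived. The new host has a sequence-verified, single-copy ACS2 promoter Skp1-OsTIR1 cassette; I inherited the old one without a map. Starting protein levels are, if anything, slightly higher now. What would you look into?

I'd suspect the Skp1 fusion first. In budding yeast, Skp1-OsTIR1 can degrade targets more slowly than plain OsTIR1 and leak less without auxin. That fits all three slowing together and your higher starting levels.

1. Sequence the old cassette to see whether it's unfused. It may also differ in codon usage or localisation signal. If it differs, move that version across.
2. Check TIR1 dose. The old cassette may have a stronger promoter or multiple integrated copies. Compare transcripts and copy number by qPCR, then try ADH1-driven OsTIR1 or a second copy.
3. Consider the host only if matching cassettes doesn't help. Cross old and new, and see whether fast depletion segregates with the old cassette.

The fusion's effect may vary by target, so test it in one new strain: swap in plain OsTIR1 with drug selection, keeping the ACS2 promoter and locus. Check untreated levels too, as unfused or extra TIR1 can increase leakiness. Keep the fusion if starting levels matter more than speed.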